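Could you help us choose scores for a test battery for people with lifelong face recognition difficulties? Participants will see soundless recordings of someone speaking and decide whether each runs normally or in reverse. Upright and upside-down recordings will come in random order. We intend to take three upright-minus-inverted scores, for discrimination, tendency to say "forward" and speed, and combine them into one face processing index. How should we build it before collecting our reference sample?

First find out which scores belong in it. Upright faces give better discrimination, by roughly half a d′ unit, whether orientations are mixed or separated. Their extra "forward" answers and slight speed advantage appear with mixing but aren't evident in separate blocks. Two of your three ingredients might therefore depend on the procedure, although mixing itself hasn't been established as the cause.

Before collecting norms, run your version alongside one with a block per orientation, giving half its participants upright first and half inverted first. Keep recruitment, recordings, trial counts and exclusions the same, and balance playback directions within blocks.

For each person and orientation, convert the "forward" rates for normal and reversed recordings to normal quantiles, zH and zF. Calculate d′ = zH − zF, c = −(zH + zF)/2 and log response time, then test the version-by-orientation interaction on each.

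A gap that reliably shrinks is design-dependent and shouldn't count as a pure face processing score. One that persists isn't explained by mixing alone. Until you have that comparison, base the index on the d′ difference.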